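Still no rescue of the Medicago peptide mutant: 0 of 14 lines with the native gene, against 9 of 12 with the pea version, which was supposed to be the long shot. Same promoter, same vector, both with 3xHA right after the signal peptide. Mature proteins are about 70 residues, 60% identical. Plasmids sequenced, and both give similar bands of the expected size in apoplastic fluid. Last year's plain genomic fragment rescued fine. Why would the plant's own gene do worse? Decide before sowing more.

My best bet is that the 3xHA inactivates the Medicago peptide, while the pea version tolerates it. Orthologs that do the same job need not tolerate the same tag, even at the same position. I wouldn't sow more of the tagged Medicago lines.

The untagged genomic fragment rescues, the pea construct shows that the promoter and vector are adequate, and both proteins reach the apoplast. But a band shows secretion, not activity. After signal cleavage, roughly 30 extra, fairly acidic residues sit on the N terminus of a 70-residue protein. At 60% identity, the two could easily differ in whether that disturbs receptor binding or folding. The tag could also block a final trimming step, in which case your expected band is a precursor.

The less likely alternative is that the Medicago construct lacks something the genomic fragment supplied, such as the correct splice form. Sequencing only confirms what you designed, so compare the insert with RNA-seq reads now. Also align the two mature N termini and check predicted signal cleavage with the tag included.

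The deciding experiment is to delete only the tag from the current Medicago construct. Run it beside the tagged version, the genomic fragment and empty vector. If the phenotype can be scored in hairy roots, 15 to 20 composite plants each should answer this in about six to eight weeks.

- If the untagged version rescues, the tag is responsible. Try a single HA with a flexible linker at the C terminus, or in a variable loop if that end is conserved, and retest rescue.
- If only the genomic fragment rescues, rebuild in that fragment, keeping its introns and UTRs.
- If neither rescues, the hairy root assay is uninformative and you need stable lines.

Cloning the alternative tag now could save a round. If no position works, use the untagged gene and detect the peptide by antibody or targeted mass spectrometry.

Keep the pea lines, which support conserved function and give you a working fusion for localization. Report it as a surrogate, and check the location against the untagged Medicago peptide in apoplastic and cellular fractions, with compartment markers, including a cytosolic one to reveal cell rupture. An antibody that only works on westerns is enough for that. Don't rely on localization or binding data from the tagged Medicago protein.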